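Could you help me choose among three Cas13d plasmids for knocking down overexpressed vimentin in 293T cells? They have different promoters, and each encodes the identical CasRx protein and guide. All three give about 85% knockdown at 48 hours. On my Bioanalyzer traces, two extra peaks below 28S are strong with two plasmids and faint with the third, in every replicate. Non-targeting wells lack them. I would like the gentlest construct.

Such peaks arise when CasRx, activated by an abundant target, also cuts ribosomal RNA. They can mislead when you compare orthologs, because another enzyme may spare rRNA while disturbing many mRNAs. That comparison calls for an untargeted fluorescent reporter. Your plasmids all make one protein, so substrate preference is constant and the usual reading holds. For each replicate, divide the combined area of the extra peaks by the 28S area, then average by plasmid. Since knockdown is equal, take the plasmid with the lowest ratio, which should be your third.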